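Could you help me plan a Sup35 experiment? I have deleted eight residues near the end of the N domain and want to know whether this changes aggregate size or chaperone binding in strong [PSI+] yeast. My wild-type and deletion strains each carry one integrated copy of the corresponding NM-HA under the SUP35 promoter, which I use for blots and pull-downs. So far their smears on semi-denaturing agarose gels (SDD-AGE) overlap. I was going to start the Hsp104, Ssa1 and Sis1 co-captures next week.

Hold the co-captures until you have seen these aggregates in cells without NM-HA. That fragment lacks the folded C domain, joins the aggregates and can erase a size difference caused by a mutation. A single copy, the native promoter and a matching deletion do not prevent this, and repeating the gel would only reproduce any masking.

1. Run SDD-AGE on wild-type and deletion strains with no tracer, at matched Sup35 levels, and detect with anti-Sup35. Your claim about the deletion rests on this pair.

2. For capture, build strains with tagged full-length Sup35, placing HA between M and C. The tagged copy in the mutant should carry the deletion.

3. Run those strains beside the tracer-free pair. Accept the tag only if the difference keeps its direction and approximate size. Your present gels support only "no detectable difference in the presence of NM-HA."

4. Heat lysate aliquots in SDS at 53°C and 100°C and run them on an SDS-polyacrylamide gel. The soluble fraction, s, is the signal entering the gel at 53°C divided by that at 100°C. With the validated tracer, calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)], which expresses it per unit of aggregated protein.

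5. If the shift is small or absent, grow the tracer-free strains in 3 mM guanidine hydrochloride for about 12 hours, stopping before they are cured. Wash it out and count heritable seeds during recovery. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble Sup35 indicates impaired fragmentation. Steady-state counts can miss this, while a weakened Hsp104 allele can magnify it.

Your deletion may really do nothing. Evidence for masking is limited to one deletion in strong [PSI+] in one background, so let the first gel decide.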